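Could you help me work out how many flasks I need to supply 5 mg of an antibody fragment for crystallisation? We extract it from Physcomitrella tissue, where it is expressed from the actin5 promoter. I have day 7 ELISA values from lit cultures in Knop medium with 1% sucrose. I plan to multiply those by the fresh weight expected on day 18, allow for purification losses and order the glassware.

Product per gram in lit actin5 moss given 1% sugar can look normal at one week and largely vanish by the third, so your calculation could leave you far short. Switching to glucose also risks the product, with little extra growth. The evidence is narrow, so run triplicates through day 18 comparing your medium, sugar-free medium, and sugar-free medium with 10 µM 1-naphthaleneacetic acid. This auxin induces caulonema as sugar does, but can increase product. Plan on sugar-free production, and divide 5 mg by the measured peak yield per flask after purification losses.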